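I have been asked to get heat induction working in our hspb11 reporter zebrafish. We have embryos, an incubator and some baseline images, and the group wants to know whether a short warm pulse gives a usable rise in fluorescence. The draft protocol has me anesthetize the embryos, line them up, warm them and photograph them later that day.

The order of those steps worries me. It assumes that temperature acts directly on the promoter, but this reporter seems to respond to the extra muscle activity that warming causes. If tricaine is present for the pulse, I should expect heated embryos to look like controls, even if I wash it out afterward. I could end up blaming a perfectly good line. Anesthesia has to wait until the photographs.

Here is what I will do.

1. At 48 hours post-fertilization, I will make four groups of 20–30. One heated group and its unheated control will stay in plain medium. A matching pair will receive about 640 μM tricaine for the hour, purely to test dependence on activity.
2. I will give one hour at 37 °C and watch for increased twitching in plain medium. If I need to track positions, I can use small wells with room to wriggle.
3. I will rinse every group alike and allow 4–5 hours at rearing temperature.
4. Only then will I immobilize them all, lay them on their sides and measure trunk fluorescence at fixed settings, taking muscle and notochord together.
5. I will divide each heated mean by the unheated mean from the same anesthetic condition. I expect a value above one in plain medium and around one with tricaine.

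Brightness will not tell me whether the muscle is injured, since a brief pulse can induce the reporter without visible damage. For that I will look at birefringence under polarized light.

I should also keep my explanation modest. Its support is narrow, and it leaves room for Hsf1 or some other action of tricaine. If the group wants a mechanism, I will look for taller or more frequent muscle calcium spikes in unanesthetized embryos and repeat the assay with an unrelated way of stopping contraction.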